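To learn how much hormone a crab releases at its molt, physiologists compare storage organs before and afterward. One hormone, however, is concentrated in small regions that tear off easily, especially near the molt. An incomplete organ can pass for an emptied one.

Cell biologists measure migration by counting cells on the far side of a porous membrane. In long experiments some cross and drop off, so a drug that weakens attachment may appear to hinder movement. In both fields, the condition under study can change which part of the sample gets collected.

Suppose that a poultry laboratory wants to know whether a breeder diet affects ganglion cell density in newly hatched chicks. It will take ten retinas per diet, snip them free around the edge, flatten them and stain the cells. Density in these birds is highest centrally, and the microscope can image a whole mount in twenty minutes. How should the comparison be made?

Here too, handling decides which places are represented, and where places differ, that changes the result. The snipped edge is the torn organ or the fallen cell. Because it is sparse, losing it should push density up even as the count goes down. A diet that made retinas fragile could look beneficial. Whether this happens in chicks needs checking, by comparing mount areas and examining their margins.

The sound comparison uses the same piece of retina in every bird, in place of each mount's own outline. Record orientation during dissection, close the flattening cuts computationally, and align the images on the optic nerve head. Calculate each chick's density within the territory present in all twenty. A dietary difference that shrinks there points to unequal coverage.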